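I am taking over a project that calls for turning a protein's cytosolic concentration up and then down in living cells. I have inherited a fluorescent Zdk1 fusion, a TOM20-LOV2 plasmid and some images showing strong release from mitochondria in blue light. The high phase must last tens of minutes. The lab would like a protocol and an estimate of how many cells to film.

Those images only establish the upward half. I am tempted to assume the downward half from LOV2's quick dark reversion, but rebinding also takes mobile cargo and anchors it can reach. Plain TOM20-LOV2 has a tendency to clump, so the concentration could stay high.

My first session will therefore test the real exposure length, since a brief flash might reverse well and mislead me. I will keep the light dim, step it down and allow roughly half an hour of darkness. My readout will be the lowest epifluorescence value in an area without nucleus or dense mitochondria, corrected for bleaching. For every cell, I will calculate what fraction of the rise has disappeared, then check for relabeled mitochondria and clumps.

The warning comes from GEF-H1 in a single cell line, so full recapture would let me keep our plasmid. Failing that, I will separate TOM20 and LOV2 with moxBFP flanked by coiled-coil linkers. That version can still leave about half the cells unrecovered. I will tell the lab to film at least twice the target number, judge reversibility only where cargo returned, and report the rest as exclusions.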